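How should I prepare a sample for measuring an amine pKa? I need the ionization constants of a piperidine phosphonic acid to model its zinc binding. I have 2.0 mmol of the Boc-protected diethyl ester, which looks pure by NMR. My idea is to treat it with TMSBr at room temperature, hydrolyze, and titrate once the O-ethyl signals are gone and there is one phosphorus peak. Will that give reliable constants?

Your sample could pass both checks and still contain a second amine that biases the fit. Each diester releases two equivalents of ethyl bromide, which can ethylate the nitrogen once Boc comes off. Leaving out base is no guarantee, even at room temperature, because anhydrous silyl deprotection may generate too little acid to keep the amine protonated. Evaporation cannot reverse this, and simple desalting is unlikely to remove the impurity.

Capture the ethyl bromide during the reaction with 3-mercaptopropyl silica plus triethylamine. The base presumably helps the thiol react, but on its own it could increase N-ethylation.

1. Calculate the grams of dry silica as substrate mmol times thiol equivalents, divided by loading in mmol/g. Use three to four equivalents. Three equivalents at 1.2 mmol/g means 5.0 g for your batch.
2. Combine it under nitrogen with the substrate, 6.0 mmol of triethylamine and enough dry acetonitrile to stir freely.
3. Add 16 mmol of TMSBr dropwise at 0 °C and let the slurry reach room temperature.
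4. Monitor quenched samples by LC-MS until Boc and both esters are gone, allowing up to about two days. Silica consumes some TMSBr, so top it up if cleavage stalls.
5. Filter, rinse with acetonitrile and evaporate. Hydrolyze for an hour in aqueous methanol, and wash the silica with aqueous methanol to recover retained product.
6. Desalt thoroughly by ion exchange or reversed-phase chromatography, since triethylammonium would titrate near your amine.

Before titrating, look for material 28 mass units above the target. Methylene protons near 3.2 ppm suggest N-ethyl product, whereas those near 3.9 ppm suggest monoester. Leftover triethylammonium mimics the former. If alkylation persists, use more thiol and a shorter reaction.

The evidence is limited to one compound family, and these quantities are reasoned starting points, so run a small portion first.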